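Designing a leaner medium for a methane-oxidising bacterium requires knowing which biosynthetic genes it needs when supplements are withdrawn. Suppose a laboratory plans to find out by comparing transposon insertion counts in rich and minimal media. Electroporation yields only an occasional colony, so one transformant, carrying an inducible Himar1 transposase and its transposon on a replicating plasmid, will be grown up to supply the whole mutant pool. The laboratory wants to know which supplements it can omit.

The comparison needs many independent insertions, so the donor strain must survive until induction. Switches leak, and premature transposition can destroy the plasmid or kill its host. Choose the most active enzyme the strain can carry throughout production, checking by passage under selection beside an empty-vector control. If brief expansion on a temperature-sensitive plasmid suffices, try hyperactive C9 (Q131R plus E137K). If C9 transformants fail or decline, or the host is Chlamydia, start with E137K alone under both an inducible promoter and a riboswitch. Offset its lower activity by inducing more cells.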